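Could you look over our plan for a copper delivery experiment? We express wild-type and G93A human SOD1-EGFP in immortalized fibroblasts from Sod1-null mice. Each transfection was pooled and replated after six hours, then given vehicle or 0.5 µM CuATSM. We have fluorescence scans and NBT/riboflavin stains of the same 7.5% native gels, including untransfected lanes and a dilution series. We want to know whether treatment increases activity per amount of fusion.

Your EGFP constructs are suitable, and you can analyze the gels you already have. The tag causes trouble when cells make their own mouse SOD1, which migrates so near the fusion that its activity gets counted too. That is when tdTomato is worth the cloning. Your fibroblasts are Sod1-null, so that source of extra clearing does not exist.

1. Use your dilutions to confirm that fluorescence and clearing both respond linearly at the amount loaded.
2. Align each pair of images and locate the fusion monomers, dimers, and oligomers. Measure the same forms in all samples, remembering that dimers alone may represent little of a mutant.
3. Subtract background and divide fusion clearing by the fluorescence from the same regions.
4. Normalize to vehicle-treated wild type on each gel, then compare treatment with vehicle within each transfection. Give the dimer fraction as a separate result.

A higher ratio after CuATSM means more activity per soluble fusion. Better copper loading can produce that increase, so it does not demonstrate a change in intrinsic catalysis.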